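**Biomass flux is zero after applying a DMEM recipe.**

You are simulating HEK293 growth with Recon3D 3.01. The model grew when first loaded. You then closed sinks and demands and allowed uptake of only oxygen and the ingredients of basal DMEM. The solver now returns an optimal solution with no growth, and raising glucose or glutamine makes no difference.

**Cause.** Phospholipid synthesis needs Rtotal, Rtotal2 and Rtotal3, generic acyl groups that this version cannot build. A triglyceride sink was providing them. Reopening it would import carbon and energy absent from DMEM.

**Fix.** Add these cytosolic reactions, which assume equal donor proportions:

- Stearoyl-CoA + palmitoyl-CoA + oleoyl-CoA + octadecadienoyl-CoA ↔ 4 Rtotal-CoA
- Rtotal-CoA ↔ Rtotal2-CoA
- Rtotal-CoA ↔ Rtotal3-CoA

**Check.** Make sure every donor is producible, avoiding the linoleate isomer. Growth should return, and shutting all uptake should prevent any ATP or carbon production.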